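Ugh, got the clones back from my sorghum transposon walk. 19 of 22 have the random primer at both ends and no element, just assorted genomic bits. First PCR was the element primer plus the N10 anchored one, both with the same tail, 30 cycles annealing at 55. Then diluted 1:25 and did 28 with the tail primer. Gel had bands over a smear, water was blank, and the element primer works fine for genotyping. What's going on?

The likeliest cause is the 30 cycles at 55°C. The N10 primer primes inefficiently, and a junction needs it to land only once while background needs it twice. A few permissive cycles should therefore favour junctions, but 30 let background build up, and your second PCR amplifies anything with two tails. The clean blank and working element primer both fit this.

I'd keep the shared tail and restart from genomic DNA.

1. Check that the element primer points outwards and has 26 to 32 matching bases, with a Tm of at least 65°C excluding the tail.
2. Give it a head start. With both primers present, run about 20 cycles annealing and extending at 72°C, where only it should bind, to build up single-stranded flank.
3. Limit random priming. Follow with just one to three cycles annealing at 55 to 65°C, and no more than five. Then dilute and reamplify as before.
4. Run round one with each primer alone alongside the pair, and reamplify all three, since sorghum may need some tuning. Bands that need both are probably junctions. If N10 alone gives bands or a heavy smear, cut the permissive cycles further.

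If background persists, remove leftover primers with beads or a column, and use a nested, untailed element primer in round two, about 80 to 100 bp from the element's end, with a Tm near 68°C. Try 0.4 µM against 0.1 µM tail primer, for 25 cycles, annealing as high as the pair allows. This may also rescue your existing first-round product. True bands should shrink by the expected amount with a further nested primer. Failing that, switch to splinkerette or inverse PCR, which avoid random priming.

Check the other three clones too, as you may already have a flank. A real one continues past the primer through the element's end into sorghum DNA. Next time, screen colonies with a nested element primer and each vector primer before paying for sequencing.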